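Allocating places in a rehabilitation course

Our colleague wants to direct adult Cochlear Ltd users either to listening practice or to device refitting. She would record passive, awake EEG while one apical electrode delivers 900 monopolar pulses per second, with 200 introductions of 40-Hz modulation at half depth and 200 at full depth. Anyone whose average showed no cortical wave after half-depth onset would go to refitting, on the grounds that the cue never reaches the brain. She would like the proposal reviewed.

This allocation would send many people to refitting for a cue they already encode. In adults stimulated this way, the onset wave, or change response, is usually undetectable with 200 trials at 25–75% depth. At 50–75%, however, roughly four in five show a steady-state response, which is neural activity locked to the modulation. The essential revision is to score both from the same trials.

1. Keep 200 trials per depth, alternating unmodulated and modulated segments of 2.048 seconds. Balance their loudness, and confirm that listeners hear the change. Try the setup in a few users first.

2. Remove implant artifact, which can masquerade as a steady-state response. One working approach is custom recording at 262.144 kHz, with linear interpolation from 100 µs before each pulse onset to 900 µs after. Keep the planned pulse rate, because this window leaves no data at 1,000 pulses per second or above.

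3. Analyze the mastoid opposite the implant, referenced to Cz, since channels on the implanted side remain contaminated. Exclude the 5% of trials with the highest peak-to-peak amplitudes.

4. For the change response, low-pass at 14 Hz and run Hotelling's T² on the waveform following onset. For the steady-state response, run it on the modulated segments' complex 40-Hz Fourier coefficients, without that filter. Use a significance level of 0.05. Retain both tests, because someone with clear change responses can have very weak steady-state activity.

5. Verify the source in every person, as artifact removal sometimes fails. At full depth, record 300 epochs of 1.024 seconds at each of 34, 37, 40 and 43 Hz. Regress unwrapped phase lag in degrees on frequency. Slope/360 is the latency in seconds, with 30–50 ms expected from neural activity and about zero from artifact.

Either neural response at half depth shows that the cue reaches the brain, though it does not establish perception. Those people should not be sent to refitting on her stated grounds. Where the change response is missing and the steady-state response is absent or artifactual, allocate the place after a behavioral modulation test.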